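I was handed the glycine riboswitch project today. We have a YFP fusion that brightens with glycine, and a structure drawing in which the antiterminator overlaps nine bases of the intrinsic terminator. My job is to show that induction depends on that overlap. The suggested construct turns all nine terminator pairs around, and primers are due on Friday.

If that construct glowed, I couldn't tell a wrong model from a broken terminator. Turning just four loop-end pairs can cause leak with complementarity, GC content and U-tract all conserved. I don't know this hairpin's limit, so I'll walk inward from both ends of the overlap in separate series, adding one flip per construct.

Each hairpin, native included, also gets tested with the aptamer and upstream antiterminator strand removed. I want the fewest flips that keep YFP low regardless of glycine while the isolated terminator works as well as the original.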